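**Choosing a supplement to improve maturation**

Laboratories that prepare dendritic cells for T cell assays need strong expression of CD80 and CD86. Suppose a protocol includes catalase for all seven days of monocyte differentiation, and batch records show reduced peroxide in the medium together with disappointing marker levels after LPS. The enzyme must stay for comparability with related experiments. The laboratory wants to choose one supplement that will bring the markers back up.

Test an intracellular antioxidant before choosing anything meant to replace the missing oxidant. Cells kept in catalase for days can show an internal oxidant signal roughly one and a half times that of controls, apparently from increased production. A pro-oxidant chosen from the batch records could then worsen the defect.

Split each donor's monocytes into cultures with and without catalase, and give each vehicle, MitoQ or the NADPH oxidase inhibitor DPI. Begin at 20 nM MitoQ and 10 µM DPI, adjusting for reduced oxidant signal and intact viability. Measure medium peroxide using Amplex UltraRed with peroxidase, and stain the corresponding cells with CellROX. Express treated median fluorescence relative to untreated, after removing each arm's unstained background.

Let the marker response decide. If lowering the internal signal restores CD80 and CD86 in catalase cultures, pursue the antioxidant and confirm its benefit in the T cell assay. If suppression mimics or aggravates the defect, oxidant shortage is more plausible.

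This advice rests on little evidence, so repeat the check across donors. A successful rescue does not reveal which oxidant was responsible or where it arose.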